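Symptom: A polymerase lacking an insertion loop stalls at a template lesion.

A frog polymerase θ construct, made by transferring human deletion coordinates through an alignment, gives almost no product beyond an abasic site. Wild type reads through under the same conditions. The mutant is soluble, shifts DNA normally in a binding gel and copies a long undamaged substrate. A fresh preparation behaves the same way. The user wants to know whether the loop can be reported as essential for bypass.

Possible cause: The deletion may extend into an ordered hinge and remove a residue that positions the primer. Binding can survive that loss, and so can synthesis on an easy substrate, so neither control distinguishes hinge from loop body.

Action: Inspect both cut sites in a substrate-bound structure of the enzyme or a homolog. Lacking one, suspect conserved arginines and lysines at the edges. Build a deletion confined to the variable interior, an add-back returning only the suspect residue to the original deletion, and an alanine substitution of that residue with the loop intact. With no clear suspect, pull back each endpoint separately. Assay all versions and wild type on the lesion across a thousandfold concentration range, recording the enzyme required for equal bypass.

Interpretation: When the interior deletion and add-back work but the substitution fails, report a hinge defect. When hinge-sparing deletions remain impaired despite proper folding, the body probably contributes. Mutate its conserved residues in combination, as they may be redundant.

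Limit: How often hinges explain such defects is unknown, and some loop bodies do matter. Repeat the comparison for each loop and activity.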